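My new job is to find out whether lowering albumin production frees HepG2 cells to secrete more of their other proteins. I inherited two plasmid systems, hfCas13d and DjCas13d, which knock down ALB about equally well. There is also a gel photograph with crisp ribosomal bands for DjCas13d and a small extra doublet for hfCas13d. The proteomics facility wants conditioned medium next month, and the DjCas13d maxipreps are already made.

My whole answer depends on other messages surviving the knockdown. Albumin mRNA is plentiful enough to activate a lot of nuclease, and bystander losses could conceal any rise in secretion. Does that photograph justify using the maxipreps? It doesn't. DjCas13d can leave ribosomal bands perfect while shifting hundreds of genes. Nor does the doublet rule out hfCas13d, which tends to be gentler overall.

So before collecting medium, I'll put both enzymes in one backbone with an untargeted mCherry cassette. Each gets matching ALB and non-targeting spacers on its own direct repeat, in quadruplicate. After 48 hours I'll measure knockdown, image at one exposure, subtract background, and divide each enzyme's ALB-guide signal by its own control signal. If knockdown matches, I'll take the ratio closest to one, checking the enzyme-by-guide interaction by two-way ANOVA. A tag blot of control wells will show whether the loser was simply overexpressed.

Support for this readout comes from overexpressed targets in other cells. With the proteomics riding on it, I'll confirm by triplicate RNA-seq.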